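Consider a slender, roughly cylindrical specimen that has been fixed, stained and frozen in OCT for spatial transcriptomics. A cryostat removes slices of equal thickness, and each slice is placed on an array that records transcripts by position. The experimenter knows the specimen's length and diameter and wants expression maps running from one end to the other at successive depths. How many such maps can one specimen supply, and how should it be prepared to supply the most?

Each slice samples one depth in the block. Let the specimen have diameter d and length L, and let its axis meet the cutting plane at a small angle θ.

One end occupies depths from 0 to d. The other occupies approximately L tan θ to L tan θ + d. A slice includes both only where these ranges overlap, so at thickness t the number of complete slices is

N ≈ (d − L tan θ)/t,

or zero if this is negative. With d = 160 µm, L = 6 mm and t = 8 µm, N is 20 when level, about seven at 1° and zero near 1.5°.

Thus θ must be a small fraction of a degree. Aligning a molded block controls only the angle of its face, whereas θ also depends on how the specimen froze inside. However, any surface cut by the blade is parallel to the cutting plane by construction. A specimen re-embedded against that surface has θ near zero. The procedure follows from this.

1. Create the plane by freezing OCT on the chuck and sectioning until a flat area exceeds the specimen's size.
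2. Preserve it by locking the head angle and marking the chuck's rotation.
3. Excavate the specimen cold and remove its old OCT, since uneven residue reintroduces θ.
4. Make it touch the plane everywhere, softening it minimally if curved, since the formula assumes straightness.
5. Secure it under a little chilled OCT, freezing promptly so that the plane does not melt.
6. Retract the head, restore the marked position, equilibrate and collect from the first tissue, since only about d/t slices exist.

The same geometry supplies a check. Residual tilt produces a short profile that advances between slices, and curvature can produce separate islands.

Geometry says nothing about RNA, and experience there is slight and confined to fixed material. Measure RNA integrity in spares with and without re-embedding.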